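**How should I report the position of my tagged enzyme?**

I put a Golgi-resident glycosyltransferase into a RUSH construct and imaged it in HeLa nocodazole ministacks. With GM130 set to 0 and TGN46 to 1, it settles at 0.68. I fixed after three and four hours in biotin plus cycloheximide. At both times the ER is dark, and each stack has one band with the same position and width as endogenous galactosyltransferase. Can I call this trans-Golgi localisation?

**Best answer**

Yes, the ordinary interpretation fits your data.

An intermediate value deserves suspicion when protein is still pouring in from the ER, as it often is during the first 40 minutes or so of a RUSH release. Newcomers at the cis side and older molecules in the TGN can then average to a position between them. In that situation you would want a longer chase, immuno-EM and, for a secreted reporter, a furin cleavage test before claiming that it never reaches the TGN.

Your ER, however, has already drained, and new synthesis has been blocked for hours. Nothing is topping up a cis pool. The stable band, no wider than your reference, also fits a single population. You can finish the analysis in the usual way:

1. Register the channels with multicolour beads and remove the background.
2. Pick well-separated, unsaturated ministacks in which the two end markers are clearly displaced from each other.
3. Measure the centre of mass of every channel and project it onto the line joining those markers.
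4. Divide the enzyme's distance from GM130 by the distance from GM130 to TGN46. Treat galactosyltransferase identically.
5. Plot the values for individual stacks at both times, and summarise them by independent experiment.

You can then write that the tagged enzyme localises with a trans-Golgi marker at the resolution of light microscopy. Include the chase times and drug treatments in the legend. This describes where most of the enzyme resides, and individual molecules may still cycle through neighbouring compartments.

Reports on how proteins move through the late Golgi are mixed, and the timing I mentioned may not apply everywhere. If you change cell line or construct, confirm again that the ER has cleared and the band is narrow.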